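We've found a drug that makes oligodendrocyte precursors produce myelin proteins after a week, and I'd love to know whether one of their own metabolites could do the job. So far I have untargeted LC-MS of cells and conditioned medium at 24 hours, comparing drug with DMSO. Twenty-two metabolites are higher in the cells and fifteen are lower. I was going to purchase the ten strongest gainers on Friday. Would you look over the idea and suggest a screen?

Hold the purchase until you have run one small targeted experiment. Much of what a drug changes is incidental, and DMSO alone cannot tell you which changes go with myelin production.

1. Find a compound with the same target or scaffold. Verify that it reaches its target yet fails to induce myelin proteins.

2. Collect baseline, DMSO, drug and comparator samples together, with about six replicates each. Measure all thirty-seven metabolites in cells and medium. Your fifteen decreases belong here because cells can run low on an active molecule by exporting it.

3. Set aside medium ingredients and changes common to DMSO. Use ANOVA with Tukey's test to prioritize metabolites altered by the drug alone, whichever way they move. Follow with other drug–comparator differences, then shared responses.

4. Quantify each candidate directly from the raw medium traces, bypassing the intensity filter that can erase diluted signals. Advance those that increase, and keep those you cannot see.

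5. Buy the precise molecules at the top, since even close homologs may be inactive. Run dose series for myelin proteins and viability.

This scheme has a short track record, and many decreases won't be export, so let the dose series decide.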